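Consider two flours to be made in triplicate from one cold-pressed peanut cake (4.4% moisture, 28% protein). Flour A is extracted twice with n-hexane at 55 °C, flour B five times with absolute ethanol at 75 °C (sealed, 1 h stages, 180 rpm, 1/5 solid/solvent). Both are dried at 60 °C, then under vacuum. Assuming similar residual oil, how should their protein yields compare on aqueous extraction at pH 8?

Aqueous extraction at pH 8 works because peanut's main storage proteins, arachin and conarachin, are well above their isoelectric region of roughly pH 4.5 to 5. They carry a net negative charge and dissolve readily, provided that earlier processing has not unfolded and aggregated them. Cold pressing leaves them largely native, and neither hexane nor absolute ethanol dissolves much protein, so both flours retain nearly all of it.

The natural question is whether five hours in ethanol at 75 °C denatures enough protein to make flour B insoluble. Hot aqueous ethanol can do this, because water gives the chains the mobility they need to unfold. Here, however, 100 g of cake brings only 4.4 g of water into about 500 g of solvent. Even if it all transferred, the first stage would contain only about 1% water, and later stages would be drier. These globulins need roughly 85 to 105 °C to unfold even in water, and become considerably more heat stable when dry. Extensive denaturation is therefore unlikely, and the shared drying step at 60 °C is milder still.

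Ethanol also removes some sugars and other polar material, so B may be slightly richer in protein per gram. Yield is best expressed as a fraction of the protein in each flour.

On that basis, the two flours should give similar protein yields, with most of the protein extractable from both and at most a modest reduction for B.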